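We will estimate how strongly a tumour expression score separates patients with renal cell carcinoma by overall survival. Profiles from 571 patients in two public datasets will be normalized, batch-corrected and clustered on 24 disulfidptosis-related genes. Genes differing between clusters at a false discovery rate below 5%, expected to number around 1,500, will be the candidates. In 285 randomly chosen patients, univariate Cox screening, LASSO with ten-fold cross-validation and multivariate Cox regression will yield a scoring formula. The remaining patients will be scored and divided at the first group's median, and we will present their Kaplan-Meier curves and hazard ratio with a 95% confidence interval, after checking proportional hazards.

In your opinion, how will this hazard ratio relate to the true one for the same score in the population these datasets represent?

My first worry is overfitting. Screening about 1,500 genes in 285 patients would pass roughly 75 at p < 0.05 even if none were prognostic, and cross-validating LASSO after that screen won't undo the selection. So I expect the training hazard ratio to be exaggerated. But the reported figure comes from the other 286 patients, with the formula and cutoff already fixed. Chance associations will make the score weaker, and the held-out patients will measure that weaker score fairly.

Next I wonder whether those patients are really held out, since normalization, batch correction, clustering and candidate selection use all 571 profiles. To inflate the hazard ratio appreciably, these steps would have to carry information about the test patients' chance survival outcomes into the formula. As described, they use expression and batch, without survival. The clusters may well differ in prognosis, but that would reflect biology also present in new patients. It would be different if candidates were screened against survival before the split, but here the Cox screening comes afterwards. Any effect of the shared preprocessing should be small beside sampling error.

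How large is that error? If roughly 80 to 100 test patients die and the groups are similar in size, the standard error of the log hazard ratio is roughly 0.2 to 0.25. That gives a 95% interval extending about 1.5- to 1.6-fold either way.

I therefore expect the hazard ratio to be an approximately unbiased estimate of the true one for this score and cutoff in the population these datasets represent. It will probably be smaller than the training value, but it is about as likely to fall below the truth as above it, and, with proportional hazards holding reasonably, its interval should have close to the stated coverage.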